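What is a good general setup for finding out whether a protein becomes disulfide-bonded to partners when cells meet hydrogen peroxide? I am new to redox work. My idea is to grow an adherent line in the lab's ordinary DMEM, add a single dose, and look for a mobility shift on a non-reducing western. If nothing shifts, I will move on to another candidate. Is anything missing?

Read the glucose concentration on the bottle before you seed anything. Ordinary DMEM is often 25 mM, and growth at that level can make a responsive protein look inert, probably because well-fed cells have ample NADPH for reducing new disulfides. A last-minute swap into buffer is no substitute for changing the culture conditions.

Set up parallel cultures at 5.6 mM and 25 mM glucose, piloting overnight and multi-day adaptation. Treat each in its own medium, with an untreated dish and a 200 µM diamide control. Titrate peroxide and collect early, within roughly 15 minutes. Block free thiols on the intact cells (100 mM N-ethylmaleimide in PBS, five minutes, 37°C), and put 100 mM iodoacetamide in the lysis buffer. Enrich your protein by immunoprecipitation, as little of it may be oxidized. True disulfide complexes appear as distinct heavy bands that return to monomer with reductant.

The glucose dependence rests on limited evidence for overexpressed p53 in HEK293T cells, while 2-Cys peroxiredoxins and FOXO factors oxidize readily in high glucose. Test both media before dropping a candidate, and state the concentration when you report.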